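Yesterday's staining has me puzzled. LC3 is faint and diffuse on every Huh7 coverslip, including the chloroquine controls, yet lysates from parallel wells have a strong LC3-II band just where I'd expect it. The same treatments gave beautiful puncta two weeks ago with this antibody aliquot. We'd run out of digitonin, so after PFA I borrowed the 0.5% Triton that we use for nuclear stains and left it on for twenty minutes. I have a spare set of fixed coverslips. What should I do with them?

Permeabilise the spares with digitonin or cold methanol. Twenty minutes in 0.5% Triton most likely extracted membrane-bound LC3-II, which can happen even after PFA. Your blot shows that the treatment worked, so the spares should be fine if they haven't seen Triton.

Use whichever you can get:

- Digitonin best matches your earlier experiment. Use your previous conditions, or 50 µg/ml in PBS for five minutes.
- Methanol is the easiest option today. Use 100% at −20 °C for ten minutes, then wash three times in PBS without letting the cells dry. It spoils phalloidin staining and can dim fluorescent proteins.
- Saponin preserves those signals. Use 0.1% for ten minutes and keep 0.05 to 0.1% in the block, antibodies and washes, because its effect is reversible.

Try one chloroquine coverslip and one untreated coverslip first, keeping the rest in PBS at 4 °C. Check that your blocking buffer and antibody diluent contain no Triton, and use the imaging settings from two weeks ago. If puncta return, stain the rest together.

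If they don't, try fresh secondary antibody, then repeat with new cells and fresh PFA. Restaining yesterday's set won't recover the extracted LC3.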